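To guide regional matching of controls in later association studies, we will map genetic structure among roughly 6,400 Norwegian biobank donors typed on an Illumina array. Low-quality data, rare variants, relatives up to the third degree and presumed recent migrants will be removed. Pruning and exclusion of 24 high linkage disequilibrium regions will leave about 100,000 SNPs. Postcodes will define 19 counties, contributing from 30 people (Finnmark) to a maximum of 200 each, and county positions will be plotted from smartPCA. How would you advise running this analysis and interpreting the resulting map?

Let's start with what shapes the axes. We have removed relatives, rare variants and long stretches of linkage disequilibrium, so 100,000 SNPs should mainly reveal regional ancestry.

Could having only 30 people from Finnmark manufacture its distance from the rest? PCA does depend on group size, but small groups pull less on the axes, so their distinctiveness tends to be understated or pushed into later components. The standard error of Finnmark's mean is about a fifth of its individual spread, too little to create a large separation. Capping counties at 200 also limits the imbalance. We can confirm stability by rerunning with 30 per county.

We should also consider whom we discard. By default, smartPCA repeatedly removes individuals beyond six standard deviations, which could trim people with substantial Sami or Kven ancestry. That would probably shrink the northern signal without erasing it. We can set numoutlieriter to 0, inspect the extremes, and check that our migrant filter has spared them.

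So we go ahead, computing components on the capped set, projecting the remaining donors with shrinkage correction, and plotting county means with intervals over the individual points. We expect broad agreement with geography, with Finnmark and neighbouring northern counties standing apart and subtler structure in the south. We can read this as real differentiation, using pairwise FST for its magnitude and remembering that residential postcodes blur origins, especially in cities. The map is a sound guide to regional control recruitment, with final matching on individual component scores.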